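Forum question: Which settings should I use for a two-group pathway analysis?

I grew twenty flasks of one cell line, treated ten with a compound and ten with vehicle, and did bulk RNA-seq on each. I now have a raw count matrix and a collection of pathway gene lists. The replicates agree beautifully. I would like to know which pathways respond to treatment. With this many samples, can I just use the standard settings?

Best answer: Flasks of one line share a genome, a medium and a handler, so their counts may differ by little more than sampling noise. A gene with mean count μ has variance μ + αμ², and the dispersion α can be very small in such cultures.

That matters because gene-set enrichment analysis (GSEA) scores genes by signal-to-noise ratio, SNR = (μ1 − μ2)/(σ1 + σ2), using each group's mean and standard deviation. At α = 0.001, a doubling works out to about 3 at 100 reads but 10 at 10,000. A few abundant responders can then carry a whole pathway. The default of shuffling sample labels removes those extremes from the null distribution, so pathways with no excess of changed genes look enriched. Ten replicates per group will not protect you.

Check before you choose the permutation type.

1. Estimate gene dispersions from the raw counts in edgeR. Values near 0.01 or lower are a strong warning.
2. Normalize by median of ratios and compute SNR. Order genes by mean count and draw an SNR boxplot for every 1,000 genes. Boxes that keep widening indicate bias, while widening only below a few tens of reads is normal. This plot decides borderline cases.
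3. If you see bias, submit all expressed genes, ranked by signed SNR, to preranked GSEA with gene-set permutation. Select the classic, unweighted statistic, which uses only ranks.
4. If the boxes level off and most dispersions exceed 0.1, keep phenotype permutation.
5. See whether any hit rests on a few high-count leading-edge genes. You can also test size-matched random sets, almost none of which should reach a false discovery rate below 0.05.

Gene-set permutation overstates significance when genes are correlated, and random sets will not expose that. Which approach controls errors better overall is unsettled, so confirm important pathways with a correlation-aware test such as camera.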